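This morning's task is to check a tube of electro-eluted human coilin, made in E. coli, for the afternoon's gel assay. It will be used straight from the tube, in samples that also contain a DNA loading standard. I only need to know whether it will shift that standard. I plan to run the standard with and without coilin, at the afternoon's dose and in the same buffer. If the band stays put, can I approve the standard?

Do I need RNase here? Coilin keeps bacterial RNA through electro-elution, and that RNA dampens its DNA binding, so I would have to remove it before claiming that coilin binds DNA poorly. But I'm making no claim about the protein's own ability. This afternoon's samples will contain this very stock, untreated, at this dose and in this buffer. Digesting it would test material that we won't be using. I'll run the two lanes as they are and, if the band is unchanged, approve the standard for today.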